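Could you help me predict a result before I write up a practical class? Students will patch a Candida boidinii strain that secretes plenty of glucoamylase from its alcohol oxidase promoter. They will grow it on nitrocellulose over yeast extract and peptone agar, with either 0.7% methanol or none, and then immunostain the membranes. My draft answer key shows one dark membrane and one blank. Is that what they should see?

Expect staining with methanol, but don't promise a blank without it. A strong Pichia secretor, the MutS strain making albumin from AOX1, stains just as darkly over buffered complex agar at 0% added methanol as at 1%. Whether your Candida does likewise needs a rehearsal.

Obtain the same host carrying empty vector and patch it beside the producer on three membranes. Incubate one over methanol agar, one over methanol-free agar on the same shelf, and one over methanol-free agar sealed in a separate incubator. Remove the cells, develop everything in one batch, and take early and late photographs to catch saturation.

Score only color exceeding the empty-vector patch, and troubleshoot background if that patch is dark. If the producer exceeds it on the isolated plate, omitting methanol fails as a negative control. If the shelf plate stains and the isolated one doesn't, suspect vapor and have students separate their plates. If neither stains, your draft prediction holds.

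Give every student the empty-vector strain as the negative control, and write the key from your rehearsal.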